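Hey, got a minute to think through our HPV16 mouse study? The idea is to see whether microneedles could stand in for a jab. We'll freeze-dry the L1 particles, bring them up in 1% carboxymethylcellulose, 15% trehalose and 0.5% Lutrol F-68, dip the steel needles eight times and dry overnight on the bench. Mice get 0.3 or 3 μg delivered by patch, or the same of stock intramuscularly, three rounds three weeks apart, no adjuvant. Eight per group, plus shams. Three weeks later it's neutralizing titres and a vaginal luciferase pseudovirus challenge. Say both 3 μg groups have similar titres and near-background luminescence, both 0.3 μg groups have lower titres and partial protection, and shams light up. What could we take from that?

An L1 particle bound for a patch has a harder journey than one left in the stock vial. It is frozen, concentrated among salts and dehydrated, then redissolved and repeatedly exposed to air and steel during dipping. Lutrol competes for those interfaces, while trehalose replaces water and forms a protective glass with the carboxymethylcellulose overnight. In skin, the film dissolves within minutes and the particle meets antigen-presenting cells or drains to a lymph node.

The main concern is whether it arrives with its conformational epitopes intact, particularly after the initial freeze-drying. The supposed results largely answer this. Denatured L1 elicits little neutralizing antibody, so comparable neutralization and protection require a substantial amount of properly folded antigen. Extensive damage should make the 3 μg patch resemble a lower injected dose and the 0.3 μg patch fall well behind its counterpart. Modest damage offset by efficient skin immunization remains possible, but would not change the practical comparison between the finished patch and the injection.

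A second concern is that three doses of 3 μg could saturate protection and hide a difference between routes. That would matter if it were the only dose tested. At 0.3 μg, however, both titres and protection fall, so the system is in a responsive range, and a large disadvantage for the patch should show there. The bright shams confirm that the challenge worked.

The reasonable conclusion is that coated microneedles deliver HPV16 particles in an immunogenic form and, without adjuvant, give dose-dependent neutralizing responses and genital protection comparable to intramuscular injection in these mice. The patch could stand in for the jab in this model at 3 μg delivered on this schedule. The results would not show dose sparing or exact equivalence, and durability, storage stability and comparison with an adjuvanted vaccine would be the next questions.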